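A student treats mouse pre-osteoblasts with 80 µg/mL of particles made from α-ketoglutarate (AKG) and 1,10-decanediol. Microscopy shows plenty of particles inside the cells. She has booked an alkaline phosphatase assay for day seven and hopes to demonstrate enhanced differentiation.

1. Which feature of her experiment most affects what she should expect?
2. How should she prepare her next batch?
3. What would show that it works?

1. The internalized particles contain decanediol, released one-for-one with AKG. Although attractive for slow delivery, this polymer is likely to lower alkaline phosphatase, and it can also amplify macrophage inflammation.
2. She should substitute the better tolerated 1,8-octanediol, condensing it 1:1 with AKG at 120 °C under vacuum over 36 hours. The resulting particles generally enhance differentiation while leaving macrophage cytokines largely unchanged.
3. Enzyme activity and mineralization must both top those with no treatment, diol alone and similarly sized PLGA. Evidence is limited, making this confirmation in her own cells essential.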